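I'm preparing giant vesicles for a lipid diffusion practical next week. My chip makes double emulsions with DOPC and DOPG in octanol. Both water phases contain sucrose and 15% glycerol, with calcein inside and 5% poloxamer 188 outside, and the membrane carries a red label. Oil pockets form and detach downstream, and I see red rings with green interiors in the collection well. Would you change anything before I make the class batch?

Keep your recipe and make the batch. The concern with 5% poloxamer is rupture during oil separation in glycerol-free solutions. Even there, results vary widely between labs for unknown reasons, and 0.1% w/v is something to try only after seeing rupture. Your solutions contain glycerol, with which 5% is customary, and the green interiors show that your vesicles hold their contents.

Collect as usual. On the day, count dye-filled red rings in a small aliquot, since detached oil alone does not prove that vesicles survived.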